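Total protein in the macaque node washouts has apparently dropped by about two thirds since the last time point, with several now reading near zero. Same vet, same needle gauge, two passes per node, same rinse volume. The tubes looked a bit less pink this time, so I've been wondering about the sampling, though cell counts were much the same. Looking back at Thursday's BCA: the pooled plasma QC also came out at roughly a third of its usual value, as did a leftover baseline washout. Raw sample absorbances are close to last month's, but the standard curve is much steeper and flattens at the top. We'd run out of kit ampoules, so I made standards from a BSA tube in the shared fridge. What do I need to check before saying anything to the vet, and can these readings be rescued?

Your standards are almost certainly the problem, so there's nothing to raise with the vet. Sampling can't explain the same drop in the plasma QC and baseline washout. Unchanged sample absorbances with a steeper curve suggest the BSA was about three times stronger than you assumed.

Check the tube's label, ask its owner and review your dilutions, remembering that kit ampoules are normally 2 mg/mL. The quickest test is A280, where 1 mg/mL BSA reads about 0.67 with a 1 cm path. If the concentration is right, check its buffer for reducing agents, which add BCA color.

The readings are probably recoverable. The cleanest fix is to rerun leftover washouts with fresh ampoules, including both controls and the suspect BSA. If sample is short, assign Thursday's standards their measured concentrations and refit without the flattened points. Accept that only if the plasma QC and baseline washout return to their usual values, and record it as a recalculation. Last month's curve would give only rough estimates, since color development varies between runs.

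Don't simply multiply everything by three. A straight line forced through a flattening curve inflates the intercept, which probably explains the values near zero. Any samples whose raw absorbance really is close to the blank need a micro BCA.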